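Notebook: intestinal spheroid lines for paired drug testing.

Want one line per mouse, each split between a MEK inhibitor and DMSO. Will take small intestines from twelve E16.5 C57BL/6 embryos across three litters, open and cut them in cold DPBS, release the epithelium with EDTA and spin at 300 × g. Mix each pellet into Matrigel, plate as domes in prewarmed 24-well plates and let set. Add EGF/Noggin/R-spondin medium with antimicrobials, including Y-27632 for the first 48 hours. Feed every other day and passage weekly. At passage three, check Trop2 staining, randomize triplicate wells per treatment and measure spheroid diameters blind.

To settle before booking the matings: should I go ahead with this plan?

At E16.5, the intestinal epithelium is forming villi but has no crypts, so EDTA will release sheets and fragments of fetal epithelium. These cells suddenly lose their matrix attachment and risk dying before they are embedded. Cold handling slows that response, and Matrigel followed by Y-27632 supports recovery. A 300 × g spin is suitable for collecting the fragments, and because they expand over three passages, one embryo should supply enough for a line.

The next question is whether they will still be fetal spheroids after roughly three weeks. Tissue at this age can produce both hollow spheroids and budding organoids, with the balance varying along the intestine. However, fetal spheroids generally propagate in EGF, Noggin and R-spondin without added Wnt, so the medium is appropriate. Your Trop2 staining checks their identity at the passage when you treat them. Differences in composition between embryos are also shared by both arms, because each line is its own control.

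I also considered whether the culture conditions could obscure the drug response. Y-27632 affects contractility and survival, but it is withdrawn long before testing. EGF keeps the MEK pathway active, which gives the inhibitor something to block. Diameter reflects fluid accumulation as well as cell number, so a smaller spheroid would not by itself prove reduced proliferation. That limits the mechanistic interpretation, but size remains a reasonable endpoint for the paired comparison you describe.

None of these risks looks strong enough to justify changing the protocol. The embryonic age suits the cultures you want, the medium should maintain them, and their state is checked at the relevant time. I am reasonably confident in the design, and I would book the matings and go ahead as planned.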